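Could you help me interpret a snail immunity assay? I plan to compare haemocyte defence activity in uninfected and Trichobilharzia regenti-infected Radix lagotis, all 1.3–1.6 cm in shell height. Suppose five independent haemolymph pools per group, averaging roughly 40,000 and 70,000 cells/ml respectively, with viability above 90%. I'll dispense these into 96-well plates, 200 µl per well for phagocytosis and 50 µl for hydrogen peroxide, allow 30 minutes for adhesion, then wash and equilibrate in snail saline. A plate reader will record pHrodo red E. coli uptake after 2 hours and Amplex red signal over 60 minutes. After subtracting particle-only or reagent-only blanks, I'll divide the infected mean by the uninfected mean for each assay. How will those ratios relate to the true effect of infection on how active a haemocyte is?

A plate reader sums the signal from the whole well, so each blank-corrected reading is approximately the number of haemocytes present multiplied by their average activity. The ratio of readings reflects activity per cell only if both groups have similar cell numbers.

Yours will not. Equal volumes deliver about 8,000 uninfected versus 14,000 infected-snail cells per phagocytosis well, and 2,000 versus 3,500 per peroxide well. That is a 1.75-fold difference in both assays. Blanks remove background, and matching shell size and viability makes the material more comparable, but none of these corrects for cell number. Washing will not equalise it either, since these sparse cells have ample room to attach, although infection could change the proportion that sticks.

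The difference is large enough to reverse your conclusion. With similar adhesion and a linear response, unchanged haemocytes would give a ratio near 1.75, which looks like activation. Cells suppressed by 30% would give about 1.2, still apparently activated. A ratio of 1.0, which looks like no effect, would mean that each cell was roughly 43% less active.

Count every pool and dilute to a common cell concentration, then count the adherent cells after washing, for example by imaging stained nuclei at the end of the assay or in parallel wells. Divide each blank-corrected signal by its cell count, use a short dilution series to confirm linearity, and compare the groups with the five pools as replicates. The uncorrected readings remain useful as a measure of activity per volume of haemolymph.

As planned, both ratios will be roughly 1.75 times the true per-cell ratio, exaggerating any stimulation and hiding or reversing any suppression. Dividing by 1.75 gives a first approximation, and normalising to adherent cells gives the comparison you want.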